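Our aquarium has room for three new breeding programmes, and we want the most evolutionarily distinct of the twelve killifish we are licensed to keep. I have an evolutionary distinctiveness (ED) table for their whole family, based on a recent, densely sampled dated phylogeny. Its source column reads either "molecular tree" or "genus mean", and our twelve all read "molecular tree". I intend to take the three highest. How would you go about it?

I would do just what you propose. The thing to look at in a table like this is the source column, and yours settles the matter.

Had one of your candidates been labelled "genus mean", its number would have been borrowed from its relatives. Such values tend to be generous on average, though they can also hide an ancient lineage. I would then have wanted a recalculation on complete trees, or an independent divergence date, before giving or denying that fish a tank. Experience with borrowed scores is mixed, so check them that way if your licence ever extends to one of those species.

All twelve of your fish were scored directly on the same well-sampled phylogeny. The genus means were worked out afterwards and do not feed back into their values, and the species carrying them cannot compete for your three places.

Copy out the twelve scores as published, order them from highest to lowest, and propose the leading three. Record the table's version and note that every candidate's score was tree-derived.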